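Dear student,

A methyl group can be missing from several different places on microcystin-LR, a pollutant from cyanobacterial blooms. Some of the resulting isomers leave a chromatography column together, weigh the same and give the same routine fragments. An analyst measuring one unknowingly adds in others, unless she monitors fragments that locate the gap.

Likewise, a bacteriophage stock can form one density band and look uniform under the electron microscope while holding two phages of similar build. Why they also stay together through plaque picking is unknown, but sequencing reveals both genomes. In each case, the tests examine only properties that the candidates share.

Now to your plan.

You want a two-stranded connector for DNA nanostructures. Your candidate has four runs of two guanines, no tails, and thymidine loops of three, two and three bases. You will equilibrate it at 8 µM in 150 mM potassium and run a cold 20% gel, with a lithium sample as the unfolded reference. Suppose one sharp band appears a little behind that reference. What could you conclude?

You would be identifying a structure from one coordinate, and whatever shares that coordinate tends to receive the name you hoped for. Mobility is your equivalent of mass or density, and the unsuspected isomer is a chair-shaped monomer with anticlockwise loops. A few examples tie that fold to your loop lengths. You might therefore build with a connector that joins nothing. Unlike the phage stock, your sample needn't even be mixed, since the whole band could be misnamed.

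You could conclude nothing about strand number, because loop topology can slow a two-tetrad monomer until it runs behind unfolded DNA, beside multimers. Record heating and cooling at 295 nm and 0.2°C per minute near 8 µM. Hysteresis would support association. Then take imino spectra: multimers resonate mostly below 11.7 ppm and retain some signal overnight in D2O, whereas monomers have several peaks above 12.0 ppm and exchange immediately. A dimer at 400 µM may scarcely exist at 8 µM, so also dilute DNA and potassium tenfold, separately, and assign the peaks that gain relative intensity to monomer.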